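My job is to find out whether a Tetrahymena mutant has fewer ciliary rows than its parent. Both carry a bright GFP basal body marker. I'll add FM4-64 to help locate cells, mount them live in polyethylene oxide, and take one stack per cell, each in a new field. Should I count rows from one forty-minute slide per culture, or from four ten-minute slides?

Cumulative bleaching is the obvious worry, but each field gets only one stack. More interesting is the long spell of restraint, since live cells react to preparation and the reaction can pass for their natural state. Even tissue dissociated on ice for sequencing turns on heat shock genes.

Tetrahymena held in this polymer increasingly show apparent multivesicular phagosomes, possibly stress-induced, which gather FM4-64. Were I scoring dye overlap, I'd have to check that channel and use only cells largely free of them.

My later cells may well have some. To mislead me, though, they'd have to enter the measurement, and I'm counting rows of basal bodies in the cortex, in GFP. Dye collecting in an internal compartment neither adds nor removes a row. One slide per culture it is, counting every stationary cell whose rows I can resolve.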